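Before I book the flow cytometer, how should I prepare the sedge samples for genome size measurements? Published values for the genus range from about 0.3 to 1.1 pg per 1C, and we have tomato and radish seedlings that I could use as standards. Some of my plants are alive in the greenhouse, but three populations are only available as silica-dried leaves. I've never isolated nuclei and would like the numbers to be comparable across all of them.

Chop each sample together with an internal standard, using Otto buffers and propidium iodide throughout. DAPI is biased by base composition.

- Chop about 1 cm² of young leaf with a little standard in 0.5 mL of ice-cold Otto I, using a new razor blade. Slice cleanly rather than mashing.
- Filter through 30 to 50 µm mesh and add 1 mL of Otto II containing propidium iodide and RNase, each at 50 µg/mL final. Stain for about 10 minutes in darkness.
- Collect 5,000 nuclei, aiming for CVs below 5%, and measure three plants per population, ideally on three days.

Your expected 2C range is 0.6 to 2.2 pg, so either standard could overlap. Run each sedge alone first, then use tomato (Stupické, 2C = 1.96 pg), switching to radish (Saxa, 1.11 pg) where peaks crowd. Calibrate radish against tomato, and check your cultivars. Sample 2C is the sample-to-standard peak ratio times the standard's 2C.

Dried leaves often work, but give broader, sometimes shifted peaks. Silica-dry some greenhouse leaves for two weeks and compare them with fresh leaves from the same plants to measure that bias. If peaks are poor, add 1% PVP or try LB01 buffer. Failing that, grow those populations from seed or report their values as approximate.

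Book a short practice session first.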